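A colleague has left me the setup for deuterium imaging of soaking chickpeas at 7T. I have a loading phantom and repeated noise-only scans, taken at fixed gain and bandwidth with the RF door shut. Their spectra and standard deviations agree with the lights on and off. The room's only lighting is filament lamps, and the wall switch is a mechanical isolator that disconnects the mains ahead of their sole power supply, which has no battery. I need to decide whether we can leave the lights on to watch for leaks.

Does the dark scan give me a fair baseline? It would not if the switch merely told a driver to stop lighting the lamps. The electronics could then stay live and put the same interference into both recordings, and I would need the lighting breaker off to get a true reference.

Here, though, the switch physically cuts the mains before the only power supply, and there is no battery to keep anything running. The lamps and their supply were already dead during the dark scans. Going to the breaker would remove power from nothing further, so the comparison I have answers the question.

The noise standard deviation with the lamps lit, divided by that with them off, is about one. The spectra agree too, and the repeats guard against drift. That means there is no measurable penalty in signal-to-noise or averaging time.

I will leave the lights on, take the calibration and noise prescans that way as well, and get on with the chickpeas. If the fittings or the switch are ever replaced, I will check again.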